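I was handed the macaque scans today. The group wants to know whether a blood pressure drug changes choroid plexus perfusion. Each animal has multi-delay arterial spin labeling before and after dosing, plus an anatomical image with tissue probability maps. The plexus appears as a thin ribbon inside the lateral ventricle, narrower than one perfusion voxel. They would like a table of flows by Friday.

The usual correction would separate gray from white matter and assume cerebrospinal fluid (CSF) is silent, but labeled water crosses into the ventricle and decays slowly there. I would be counting it as plexus flow. In people, that adds something like 30%, against 10% for cortex.

So I need three predictors. I'll put the tissue maps on the perfusion grid and see that the ribbon is classed as gray. After fitting and subtracting the arterial contribution, I'll regress each delay's difference image on gray, white and CSF fractions in 5×5 windows. The gray coefficients from the plexus and its fluid margin then go into the Buxton fit.

Someone will want to read the CSF coefficient as a drug effect on water exchange. I can't allow that, because it also picks up residual arterial signal, which this drug could well change.

I don't know whether the human magnitudes carry over to macaques, and only simple simulations support the accuracy gain. I'll run the two-predictor version too and map where they disagree at each delay.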